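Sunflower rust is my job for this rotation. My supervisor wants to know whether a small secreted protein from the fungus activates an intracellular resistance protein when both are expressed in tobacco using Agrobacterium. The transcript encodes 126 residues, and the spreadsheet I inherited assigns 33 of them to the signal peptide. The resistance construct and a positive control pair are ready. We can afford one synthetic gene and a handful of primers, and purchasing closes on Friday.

With only one gene to buy, I should buy the whole spliced coding sequence, stop codon included. PCR can then supply every shorter form cheaply.

Ordering just the predicted mature region would commit me to a doubtful boundary, since 33 exceeds the rough warning length of 30 residues. A slightly excessive cut can silence an otherwise strong response. Yet other effectors are inactive until their signal peptide comes off, so full length alone will not settle things.

I will check a second predictor, then make proteins starting at residues 1, 21, 26, 31 and 34, adding its site if different. Each deletion of k residues gets a start codon before nucleotide 3k + 1. These positions are only sensible guesses, as the supporting evidence is sparse.

Using one backbone, I will compare them with and without the resistance gene, next to our positive control. One form giving reproducible necrosis only with that gene is enough to support recognition. If none does, I will ask about retesting in resistant and susceptible sunflower.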